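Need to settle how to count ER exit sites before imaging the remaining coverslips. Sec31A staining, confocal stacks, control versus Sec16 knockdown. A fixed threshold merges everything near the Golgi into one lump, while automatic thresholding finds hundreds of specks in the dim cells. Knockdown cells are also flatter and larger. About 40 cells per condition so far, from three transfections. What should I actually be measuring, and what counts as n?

Measure peripheral Sec31A puncta per unit cytoplasmic area as your main readout, and count each transfection as one n, so you currently have three.

The sites near the Golgi aren't resolvable by confocal, so don't count them. Exclude that region by one consistent rule, ideally using a Golgi marker, and report its share of total cellular Sec31A separately. Elsewhere, use a Laplacian of Gaussian spot detector, such as the one in TrackMate, starting at a diameter of 0.4 to 0.5 µm. Detect in 3D, because projections merge more spots in thicker cells.

Automatic thresholding is probably finding noise in the dim cells. Choose one detection cutoff using control cells and a secondary-only sample, check it by eye on a few blinded cells from each condition, and then lock it. Also report spot intensity, raw count and cell area, since Sec16 depletion can dim sites below detection, and spreading alone lowers density.

Average the cells within each transfection and run a paired test on those means, plotting them over the individual cells. Around 15 to 20 cells per condition per transfection is reasonable, and another transfection or two will help more than extra cells.

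For the remaining coverslips, keep settings identical and unsaturated, with roughly 80 nm pixels and 0.3 µm steps, and choose fields without looking at Sec31A.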